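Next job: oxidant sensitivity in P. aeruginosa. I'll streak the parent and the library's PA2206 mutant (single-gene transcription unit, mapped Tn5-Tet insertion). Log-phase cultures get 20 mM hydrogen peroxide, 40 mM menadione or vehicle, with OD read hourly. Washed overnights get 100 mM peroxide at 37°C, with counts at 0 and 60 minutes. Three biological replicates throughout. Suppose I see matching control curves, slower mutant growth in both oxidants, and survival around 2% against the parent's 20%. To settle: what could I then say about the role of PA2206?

Your comparison depends on what separates the two strains besides PA2206. The insertion could affect neighbouring genes, but it is mapped within a single-gene transcription unit, so the usual problem of polarity on a downstream gene has little force. A secondary mutation is possible in a library strain, but it would have to cause sensitivity to both oxidants while leaving ordinary growth intact. Against the library's own parent, that is less likely than the known disruption being responsible.

I would also consider whether equal peroxide additions give equal exposure. Dense P. aeruginosa suspensions break down peroxide quickly, so a thinner suspension gets a longer dose, and dividing by the starting count would not cancel that. However, your matching control curves give no reason to expect much difference in density, and the time-zero counts will show it directly. Slower growth under oxidant in log-phase cultures also argues against a peculiarity of the overnights. If equal numbers of mutant cells clear peroxide more slowly, that is part of the phenotype.

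You could reasonably say that PA2206 contributes to oxidative stress resistance: its disruption impairs growth in peroxide and menadione and lowers survival of acute peroxide challenge about tenfold, without a detectable growth defect in unstressed cultures. Restoring resistance with an intact copy would make the gene assignment firm. These results would not yet tell you which defences it affects or whether it acts on them directly.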